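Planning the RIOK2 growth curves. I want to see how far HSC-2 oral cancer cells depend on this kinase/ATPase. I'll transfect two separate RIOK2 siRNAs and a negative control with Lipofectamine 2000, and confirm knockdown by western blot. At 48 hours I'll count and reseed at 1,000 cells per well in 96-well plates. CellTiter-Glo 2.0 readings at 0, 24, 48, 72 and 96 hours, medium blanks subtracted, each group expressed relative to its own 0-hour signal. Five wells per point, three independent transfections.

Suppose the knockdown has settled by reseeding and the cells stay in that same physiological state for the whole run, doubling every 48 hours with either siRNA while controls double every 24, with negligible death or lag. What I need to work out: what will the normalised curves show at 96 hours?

If these curves misled you despite a good western and clean blanks, the unseen step would be the conversion from ATP to cell number. Losing RIOK2 could change ATP per cell, probably more through altered ribosome production and cell size than through its own ATP consumption. However, you divide each group by its own 0-hour reading, taken after knockdown has settled, so any constant difference cancels. Cells with 30% less ATP give 30% less light at both ends and the same fold change. To erase the expected gap, ATP per cell would have to drift fourfold between the groups during the run. Your assumption of a stable state excludes that, although a 96-hour western would be useful in practice, since it falls six days after transfection.

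The other possibility is that the controls reach a ceiling, which would shrink the difference. They should finish at about 16,000 cells per well, which is within the reagent's linear range and roughly at or below confluence for a 96-well plate. Substantial compression is unlikely, and would appear as a bend on a log plot.

At 96 hours, you should therefore see about 16 times the starting signal in controls, from four doublings, and about 4 times with either siRNA, from two. The knockdown curves will end at roughly 25% of control and be straight on a log scale with half the slope. That 75% lower endpoint reflects a halved growth rate, with the cells still proliferating.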